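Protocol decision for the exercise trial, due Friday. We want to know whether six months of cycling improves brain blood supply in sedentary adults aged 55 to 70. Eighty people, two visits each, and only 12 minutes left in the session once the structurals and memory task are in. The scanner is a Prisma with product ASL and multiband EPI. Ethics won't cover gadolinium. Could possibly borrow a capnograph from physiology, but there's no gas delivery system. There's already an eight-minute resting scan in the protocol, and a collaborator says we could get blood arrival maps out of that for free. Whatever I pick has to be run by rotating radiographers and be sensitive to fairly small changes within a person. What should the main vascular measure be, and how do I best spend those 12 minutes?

Make grey matter perfusion from multi-delay pCASL your primary outcome. It is quantitative, needs little from the participant, and separates flow from arrival time, both of which exercise could change.

I'd spend the time like this:

1. Give eight minutes to background-suppressed 3D pCASL, with roughly 3.5 mm voxels, 1.8 s labelling and five delays from 0.5 to 2.5 s.
2. Use one minute for M0 calibration, including a reversed phase-encoding copy.
3. Use the last three for a neck vessel scout and, if radiographers can place it reliably, phase contrast as an independent flow check.

Check your software now, since some product versions offer only pulsed or single-delay ASL. Single-delay pCASL at 2 s is a good fallback, and pulsed ASL a noisier one.

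Take the free BOLD lag maps as a secondary outcome, since they give relative timing rather than flow. In healthy cortex they may reflect how quickly local vessels respond more than when blood arrives. That isn't settled, so call them BOLD lag and check them against your ASL arrival times.

I'd skip breath-hold reactivity, which depends heavily on compliance, but borrow the capnograph, because flow changes by several percent per mmHg of CO2.

Lock the protocol, use AutoAlign, match time of day and caffeine abstinence, and avoid hard exercise for 24 hours beforehand. Measure haemoglobin too, as it affects quantification.

Rescan eight volunteers early to check power. With 40 per arm and a 10% standard deviation of change, you can detect a difference of about 6%.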